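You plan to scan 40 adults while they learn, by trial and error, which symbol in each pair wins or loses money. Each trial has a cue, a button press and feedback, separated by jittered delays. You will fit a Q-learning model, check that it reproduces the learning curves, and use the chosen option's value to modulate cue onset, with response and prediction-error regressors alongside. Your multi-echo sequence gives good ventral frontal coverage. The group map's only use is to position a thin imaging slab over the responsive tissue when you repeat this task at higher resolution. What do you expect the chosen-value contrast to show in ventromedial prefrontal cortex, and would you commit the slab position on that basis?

Your task gives chosen value two useful sources of variation, the differences between symbols and the changes as people learn. Ventromedial prefrontal activity generally rises with the expected value of a choice, and your sequence addresses the main practical obstacle there, signal loss near the sinuses.

Learning speed could matter. If it were almost immediate, values would flatten early, and if it were very slow, they would barely separate. Reproducing the learning curves helps show that the model captures where your participants sit, and value regressors usually change little with moderate errors in learning rate. Very short delays would blur cue and feedback responses, but jitter and a separate prediction-error regressor should keep them distinguishable.

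Losses raise the possibility that the response bends upward again for strongly negative values. That pattern is more characteristic of salience-related regions such as anterior insula. Here I expect a broadly increasing response, perhaps shallower for losses, which would weaken the slope without reversing it.

Chosen value also travels with confidence, ease and faster responses, so some of the effect could reflect less task-related suppression on easy trials. That would matter for a claim about what the region computes. It matters little for placing a slab, because repeating the same task should recruit the same tissue. Forty adults should be enough to locate a group cluster, although its exact peak will be noisy and individual peaks will scatter around it.

I expect a positive chosen-value effect in ventromedial prefrontal cortex, probably extending into medial orbitofrontal and pregenual cingulate cortex, and I would commit the slab position on that basis. I am fairly confident of the sign and general location, and less so of the precise peak. Centre the slab on the body of the observed cluster, and transfer that position to each participant's anatomy at the scanner, leaving several millimetres of margin on both sides for individual variation and head movement.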